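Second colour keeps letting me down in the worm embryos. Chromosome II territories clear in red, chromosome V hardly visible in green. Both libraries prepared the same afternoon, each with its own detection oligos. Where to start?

Start by swapping the colours, using a red detection oligo for V and a green one for II. My first suspect is the green channel, because worm embryos autofluoresce there and green dyes often give weaker FISH signals. While you wait for the oligos, image embryos without probe at your usual settings, and hybridize V alone.

If V looks good in red and II fades in green, the channel is responsible. Move V to Alexa Fluor 647 or Cy5 and image by camera, since you won't see far-red by eye. If you must keep green, use Alexa Fluor 488 or ATTO 488 with fresh antifade, check the filter set, and consider labelling both ends of the oligo.

If both look good after the swap, the original green oligo was probably faulty or mismatched, so replace it.

If V stays faint in red, confirm that its detection oligo complements the binding site on the final probe strand. Then compare both libraries for concentration and on a denaturing gel, since parallel preparations can give very different yields. Remake a poor one from the original stock, or try two to three times more probe. Compare oligo density too, as a sparse design may need extra oligos or signal amplification such as SABER.

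Should V work only on its own, look for complementarity between the two sets of tails and detection oligos.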